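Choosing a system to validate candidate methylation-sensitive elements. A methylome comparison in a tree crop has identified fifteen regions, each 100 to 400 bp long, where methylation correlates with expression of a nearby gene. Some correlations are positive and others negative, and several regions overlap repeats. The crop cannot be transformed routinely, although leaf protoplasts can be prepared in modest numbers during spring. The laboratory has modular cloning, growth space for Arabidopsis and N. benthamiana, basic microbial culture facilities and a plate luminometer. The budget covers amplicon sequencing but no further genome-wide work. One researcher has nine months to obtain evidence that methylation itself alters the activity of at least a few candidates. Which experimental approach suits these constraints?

I would methylate reporter plasmids in vitro and compare them with mock-treated DNA in protoplasts, which tests methylation on an identical sequence without transformation.

- In months one to three, clone all fifteen regions into a luciferase vector with a minimal promoter, adding a stronger promoter version for suspected silencers. Screen in Arabidopsis protoplasts.
- In months four to six, treat the constructs with M.SssI, omitting SAM or enzyme for the mock, and confirm protection from HpaII. Start with 10 µg DNA per 20,000 cells, include a separate unmethylated Renilla plasmid, and read after 16 hours in three independent preparations.
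- Use the remaining time to confirm the best three to five, scheduling crop protoplasts for whenever spring falls.

Whole-plasmid methylation can itself suppress expression, so use a CpG-free backbone and reporter, or confirm hits by ligating methylated and mock inserts into unmethylated vector. Include a neutral insert treated identically.

Check your methylome contexts first, because M.SssI only methylates CG. For CHG or CHH candidates, particularly repeats, use hairpin-directed methylation or dCas9-DRM2 in N. benthamiana, verified by bisulfite amplicon sequencing. The leaf may methylate the reporter itself, leaving little to add, so run dCas9-TET1 alongside, with inactive enzyme controls and separate central and terminal guides. If leaves seem saturated, try adding CG methylation with dCas9-MQ1 in budding yeast, which has none of its own. Stable Arabidopsis reporters provide better chromatin context, but would need starting in the first two months. A negative in any of these hosts remains inconclusive, since a crop transcription factor may be missing.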